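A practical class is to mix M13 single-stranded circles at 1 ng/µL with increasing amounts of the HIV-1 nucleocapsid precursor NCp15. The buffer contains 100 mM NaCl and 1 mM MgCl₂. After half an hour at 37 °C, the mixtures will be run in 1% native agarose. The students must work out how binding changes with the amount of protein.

Question 1. When does a nucleocapsid protein make bound DNA run faster than free DNA?

This happens when mature NCp7, or the intermediate NCp9 at low ratios, compacts long, dilute single-stranded circles in the presence of magnesium. The smaller particles move through agarose more readily, so a search confined to slower bands misses them.

Question 2. Which detail decides the direction of the shift in this class?

The protein is NCp15. Although the DNA and buffer would suit acceleration by NCp7, this precursor coats the strand. It adds mass without enough compaction to make up for it, so its complexes lag behind free circles.

Question 3. How should the students score their gel?

They should read it as a standard retardation assay. They locate free DNA using a protein-free sample incubated alongside the others, and measure how far the band falls behind that position in each lane. They then plot retardation against NCp15 concentration and report the slower band as the complex.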